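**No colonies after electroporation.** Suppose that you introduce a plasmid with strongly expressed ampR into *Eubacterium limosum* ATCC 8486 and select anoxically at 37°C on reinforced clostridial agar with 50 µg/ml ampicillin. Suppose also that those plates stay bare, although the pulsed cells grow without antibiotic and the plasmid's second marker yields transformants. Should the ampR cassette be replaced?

Change the drug and lower the dose first. Cells carrying ampR may fail on ampicillin agar, but under these conditions they grow selectively on about 15–25 µg/ml carbenicillin. Substituting carbenicillin at 50 µg/ml overshoots that interval, and a threefold dilution series can straddle it.

1. Grow a transformant obtained with the second marker, along with untransformed cells.
2. Spot 5 µl of each on opposite sides of carbenicillin plates and ampicillin plates at 0, 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml.
3. Identify the concentrations that block untransformed cells entirely while sparing the transformant.
4. At one of them, check that a diluted ampR culture forms colonies and an equally diluted, density-matched empty-vector culture forms none.
5. Electroporate again, include cells pulsed without DNA, and test the resulting colonies by PCR.

Replacement, for example with tet(M), is warranted only when neither drug distinguishes the cultures. For now, keep the cassette and pour the next selection plates with 20–25 µg/ml carbenicillin.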